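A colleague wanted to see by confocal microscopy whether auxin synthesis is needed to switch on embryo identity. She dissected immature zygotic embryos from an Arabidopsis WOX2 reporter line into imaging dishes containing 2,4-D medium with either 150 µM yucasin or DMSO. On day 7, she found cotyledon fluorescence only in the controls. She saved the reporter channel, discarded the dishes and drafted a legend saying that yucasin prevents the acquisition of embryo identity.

The images cannot support that legend, because dead cotyledons would also lack reporter signal. Placing newly isolated embryos directly on yucasin can kill them all, and fluorescent controls say nothing about viability in the treated dishes. With no record of growth, this run is inconclusive.

She should start again, giving every explant one day on 2,4-D medium alone before moving it to yucasin or 0.1% DMSO. Exposure will still begin about five days before the reporter normally appears. She should then image on each of days 5 to 9, taking bright-field pictures to document expansion and noting any bleaching. The lethality is known from just one laboratory, so an extra dish exposed from dissection would show whether it occurs in her hands.

The daily series matters too. WOX2 signal normally emerges weakly on days 6 to 7 and then strengthens. In precultured tissue on 150 µM yucasin, it can be expected to emerge and fade. That pattern points to a failure to maintain identity, although auxin from the first day or from residual synthesis could still support initiation.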